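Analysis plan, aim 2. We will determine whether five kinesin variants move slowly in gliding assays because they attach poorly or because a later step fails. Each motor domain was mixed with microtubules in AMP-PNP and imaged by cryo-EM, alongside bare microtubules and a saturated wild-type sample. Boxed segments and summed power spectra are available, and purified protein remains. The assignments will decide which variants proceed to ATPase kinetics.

Attachment will be judged from motor density in real-space averages. The 80 Å layer line depends on order as well as occupancy, so a bound but wobbling variant could be wrongly assigned an attachment defect.

We will align and sum segments without selecting for decoration, scale to the tubulin wall, and compare broadly integrated outer density with both controls. Variants with substantial density and weak lines will be classed as bound but disordered and proceed to kinetics. Discordant results and apparent attachment defects will be checked by co-sedimentation in matching nucleotide and buffer.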